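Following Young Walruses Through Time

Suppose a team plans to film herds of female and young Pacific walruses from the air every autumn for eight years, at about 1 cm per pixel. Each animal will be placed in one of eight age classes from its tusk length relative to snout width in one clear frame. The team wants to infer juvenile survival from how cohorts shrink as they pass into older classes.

Each age comes from one momentary head pose. An equally good or better frame changes about a third of assignments, and animals initially classed at 4–15 years tend to come out too young, probably because tilt shortens their apparent tusks. Misplaced animals then distort cohort survival.

Compare many frames per walrus and measure the most perpendicular view. Pooling into 0–2, 3–5 and 6+ years reduces disagreement to about one in twenty, although single stills can leave 3–5 slightly inflated. Accept the lost yearly detail and model survival using these three stages.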